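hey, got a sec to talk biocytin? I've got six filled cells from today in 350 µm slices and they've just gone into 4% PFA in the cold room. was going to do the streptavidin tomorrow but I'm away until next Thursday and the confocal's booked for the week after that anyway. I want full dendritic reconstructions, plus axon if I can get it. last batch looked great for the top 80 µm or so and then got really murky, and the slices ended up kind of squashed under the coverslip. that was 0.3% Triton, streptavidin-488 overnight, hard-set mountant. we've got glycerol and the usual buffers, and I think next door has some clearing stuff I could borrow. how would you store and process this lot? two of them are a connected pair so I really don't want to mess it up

Fix them overnight, then move them out of PFA before you leave (or get someone to). Wash three times in PBS and store at 4 °C in PBS with 0.02% azide, one slice per well, sealed. They'll keep happily for weeks.

The murkiness was probably mostly light scattering, perhaps with poor penetration, and the squashing was the hard-set mountant shrinking with no spacer.

Next Thursday, permeabilise for two hours in 0.5 to 1% Triton, then give them streptavidin-488 at 1:500 in 0.5% Triton for about three days, rocking in the dark at 4 °C. Wash at least three times for an hour each.

If next door has RapiClear, borrow it and clear for a few hours to overnight, then mount in it. CUBIC also works but can swell tissue, while solvent methods shrink it. Otherwise, step through 30, 50 and 80% buffered glycerol, about an hour each, leaving the last overnight, though you'll see less deeply.

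Mount cell side up between two coverslips with a 350 to 400 µm spacer, so you can image from either face. Two stacked No. 1.5 coverslips are about right. Use a glycerol or silicone objective if available, check its working distance, and increase laser power with depth.

Clear and image your least precious slice first, keeping the pair in PBS until you're happy.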